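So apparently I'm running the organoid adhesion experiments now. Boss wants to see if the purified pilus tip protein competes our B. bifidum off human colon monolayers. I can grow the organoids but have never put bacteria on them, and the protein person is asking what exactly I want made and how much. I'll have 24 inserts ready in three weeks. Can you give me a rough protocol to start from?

Ask today for 5 mg of the tip protein without its signal peptide and C-terminal sorting region, His-tagged, at 2 mg/mL or more in sterile PBS. Specify size exclusion cleanup, no azide, endotoxin ideally below 0.1 EU/µg and single-use aliquots. You also want spare buffer and an unrelated protein prepared the same way.

Assuming 6.5 mm inserts, grow to confluence, differentiate for four to five days and check TEER. Remove all antibiotics, including Primocin, at least 48 hours beforehand. Grow B. bifidum anaerobically in MRS with 0.05% cysteine. While you wait for the inserts, calibrate OD against CFU and check survival after an hour in assay medium in your incubator and ten minutes in 0.1% Triton X-100.

When the protein arrives, check whether it binds your bacteria by anti-His flow cytometry, with an antibody-only control. It may well not, but if it does, it could bridge them to the monolayer, hiding competition or raising attachment. In that case, ask for the host-binding domain alone, confirm that it binds cells but not bacteria, and run both versions side by side.

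Spend six inserts on a pilot, testing 1, 3 and 10 million CFU in duplicate, and choose the lowest dose giving reliable counts. Use the other 18 for six conditions in triplicate: buffer, tip protein at 1, 10 and 100 µg/mL, control protein matching the top molar dose, and top-dose tip protein without bacteria to check the barrier. Stagger these four days behind the pilot so its colonies have time to grow.

On the day, rinse gently to preserve mucus and add protein apically in 100 µL antibiotic-free DMEM/F12 with HEPES. After an hour at 37 °C, add washed bacteria in 10 µL and incubate another hour. Wash three times with warm PBS containing calcium and magnesium, lyse in Triton and pipette thoroughly to break up clumps. Plate dilutions of lysate and inoculum on MRS with cysteine, and incubate anaerobically for 48 to 72 hours. If Triton kills your strain, use trypsin or quantify by qPCR.

Calculate the percentage of input attached. You're looking for a dose-dependent drop with tip protein only, with TEER maintained, and partial inhibition is normal. These inserts give you one biological replicate, so keep organoids expanding for two more runs.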